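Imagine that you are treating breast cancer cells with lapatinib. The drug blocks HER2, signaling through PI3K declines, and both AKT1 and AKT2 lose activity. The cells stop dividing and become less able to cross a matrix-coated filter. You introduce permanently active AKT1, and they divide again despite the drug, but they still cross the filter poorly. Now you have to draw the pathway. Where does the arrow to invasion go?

Many of you will draw it around AKT, since the return of division shows that the construct works. But ask what is still switched off in those cells. AKT2 is. Related kinases often split their duties, and repeating the AKT1 experiment will never tell you what AKT2 does. For now, that arrow gets a question mark.

To remove it, knock down each expressed isoform by itself, check that its relatives survive, and measure division and invasion side by side. If they split the work, division should track AKT1 and invasion should track another isoform. If nothing moves, remove them together to look for redundancy.

Next, ask whether two different pan-AKT inhibitors each mimic lapatinib. Test the common regulator too: does keeping PI3K active protect invasion from the drug? That would place invasion below PI3K, though PI3K has targets besides AKT.

Should everything point to AKT2, call it the likely mediator and attempt a rescue with its active form. You earn the arrow around AKT when verified inhibition of the entire family spares invasion, or when putting all the relevant members back still fails.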